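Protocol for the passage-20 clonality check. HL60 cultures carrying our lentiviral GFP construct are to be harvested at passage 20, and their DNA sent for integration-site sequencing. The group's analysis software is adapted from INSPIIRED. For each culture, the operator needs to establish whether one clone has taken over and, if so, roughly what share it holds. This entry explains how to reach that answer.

1. Refilter alignments at 95%, 80% and no BLAT identity cutoff, inspecting jumps, because 95% can nearly erase a dominant site.
2. Compare against complete IS-Seq, including its libraries, with mapping-quality threshold 0, because our software can miss sites at every cutoff.
3. Compare counting methods, using known mixtures, because shear lengths can report three quarters as half.
4. Keep the defaults if leading sites hold steady. Otherwise, allowing for up to about ten percentage points of undercount, report large clones from IS-Seq unique molecular identifiers or, failing that, reads.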